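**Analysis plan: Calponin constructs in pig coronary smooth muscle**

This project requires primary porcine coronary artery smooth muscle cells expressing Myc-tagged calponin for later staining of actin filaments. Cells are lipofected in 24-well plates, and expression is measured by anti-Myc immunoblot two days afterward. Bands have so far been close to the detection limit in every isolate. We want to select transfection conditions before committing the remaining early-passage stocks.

The main variable will be temporary TBK1/IKKε inhibition. These kinases relay cytosolic DNA sensing into an interferon response that probably suppresses the transgene, and adjusting delivery alone would leave that response intact.

We will seed 15,000 cells/cm² in complete medium and lipofect the next day with 100 or 200 ng DNA per well. MRT67307 will go in at 0, 2 or 5 µM directly before the complexes. BX795 at 2–5 µM is an alternative for smooth muscle. Complexes can stay overnight on these cells, unlike on endothelial cells. **Any medium change before 24 hours will include fresh inhibitor**, because it must remain present through that first day. We will then wash it out and collect lysates at 48 hours.

The four- to fivefold gain expected in human endothelium cannot be assumed for pig muscle. We will therefore compare normalized Myc bands with inhibitor-free wells, count stained cells, and select the lowest doses giving sufficient signal in healthy cultures. Empty-vector controls will be treated identically, and calponin must localize normally.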